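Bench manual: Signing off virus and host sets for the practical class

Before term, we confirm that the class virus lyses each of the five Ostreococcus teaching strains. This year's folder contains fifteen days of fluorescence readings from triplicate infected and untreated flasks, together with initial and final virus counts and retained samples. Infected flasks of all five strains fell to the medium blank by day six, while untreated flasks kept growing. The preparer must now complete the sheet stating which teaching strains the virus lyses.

Every strain on the sheet has already lysed, so there is no negative result to interpret. Assay format becomes a concern when a strain survives in liquid and is about to be called resistant, since the same virus may clear it in soft agarose. Here, plates could add no strain to the list, and a negative plate would not undo the lysis seen in a flask. Complete the sheet from the liquid data in the ordinary way.

1. Match the flask labels to the strain list and lysate batch. The sign-off applies to those materials, so someone else must be able to identify them.
2. Subtract the medium blank from each reading, then divide the infected value by the untreated value for the same strain and day. This allows for differences in pigment and growth among strains.
3. Plot all three replicates across the full fifteen days. Note when the decline begins and whether cells grow back, because students will need to know when to look. Later regrowth does not cancel the earlier lysis.
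4. Calculate ln(final virus concentration / initial virus concentration) for each infected flask. Enter it in its own column, since loss of cells and production of virus are different observations.
5. Confirm any increase you intend to report by titrating on the isolation host against a cell-free control. Particle counts alone do not establish infectivity.
6. Write "lysed in liquid culture" beside all five strains, with the dose, medium, light and temperature. This tells the next preparer exactly what was shown. Make no claim about strains outside the set.
7. Date and file the sheet, and run the check afresh next year, because susceptibility patterns may change during long maintenance.

The set can then be released to the class without an additional plate screen.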